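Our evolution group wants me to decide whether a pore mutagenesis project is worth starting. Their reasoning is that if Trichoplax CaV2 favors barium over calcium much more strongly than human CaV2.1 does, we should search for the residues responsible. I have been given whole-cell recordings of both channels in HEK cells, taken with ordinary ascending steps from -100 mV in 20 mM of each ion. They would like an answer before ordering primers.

I recommend rerecording with a 50 ms prepulse to -200 mV immediately before each test step, and holding the primer order until then. With ordinary steps, the Trichoplax Ba2+ response fades over successive pulses, even when they are a minute apart. Any ratio I take from these files will be unstable and could be almost three times too high. We might spend months chasing a difference created by the protocol.

I'll give both channels the prepulse in both ions, followed by 200 ms tests from -50 to +80 mV, with 30 s at -100 mV between sweeps. Starting with Ca2+ currents near 100 pA will limit voltage error. First I'll confirm that repeated +10 mV responses in Ba2+ level out with the prepulse, that Ca2+ responses are unaffected, and that the seals hold.

Then I'll divide maximum Ba2+ current by maximum Ca2+ current within each cell. I expect both channels to land around 1.5, which would remove this argument for mutagenesis. The fading itself is unexplained, so I can't assign that to the pore either.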